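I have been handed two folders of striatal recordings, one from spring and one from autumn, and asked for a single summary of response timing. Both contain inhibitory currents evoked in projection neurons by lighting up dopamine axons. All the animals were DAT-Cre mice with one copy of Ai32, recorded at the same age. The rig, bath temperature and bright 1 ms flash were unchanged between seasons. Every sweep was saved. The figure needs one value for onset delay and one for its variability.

Before merging anything, I should ask whether these cells got their ChR2 in different ways. That matters when some animals are injected with virus and others carry a reporter allele. Reporter axons can reach threshold later, presumably because they express less opsin, so mean latency shifts while jitter can stay just as low. A pooled latency would then depend on how many animals of each kind I happened to include.

Here every mouse has the same driver and one copy of the same allele, and the stimulus is identical. There is no offset between routes to allow for, so I can pool as usual.

I will measure latency from flash onset to current onset on each sweep. For each cell, the mean gives latency and the standard deviation gives jitter. I will plot latency against sweep number to catch drift, and glance at the two seasons side by side as an ordinary batch check. Then I will report one pooled latency and one pooled jitter, each with a confidence interval, and state the genotype in the legend.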